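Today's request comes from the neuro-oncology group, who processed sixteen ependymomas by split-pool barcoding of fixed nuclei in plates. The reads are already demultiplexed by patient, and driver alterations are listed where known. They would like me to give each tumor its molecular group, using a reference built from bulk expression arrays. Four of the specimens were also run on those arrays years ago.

My first instinct is to collapse each patient's barcodes into one total, since the arrays saw every cell type. Yet plate barcoding only counts whatever survives isolation, fixation and repeated washing. I have no reason to think that mixture matches the RNA in an array specimen. A preparation full of microglia or neighboring brain could resemble the wrong group.

So the main profile should contain tumor nuclei only. I will pick them out by markers and inferred chromosomal gains and losses, taking care over normal glia, and add their raw counts per patient. I won't integrate across patients, because that could erase driver differences. Next I will match the arrays' log distribution, remove platform offsets while preserving genotype effects, and read each label from its neighbors in the fixed reference map.

I will keep a total of all barcodes alongside. Where it disagrees, I will prefer the tumor-only label and look at which normal cells dominated. The evidence elsewhere points both ways, so I need to check that preference against the four array pairs.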